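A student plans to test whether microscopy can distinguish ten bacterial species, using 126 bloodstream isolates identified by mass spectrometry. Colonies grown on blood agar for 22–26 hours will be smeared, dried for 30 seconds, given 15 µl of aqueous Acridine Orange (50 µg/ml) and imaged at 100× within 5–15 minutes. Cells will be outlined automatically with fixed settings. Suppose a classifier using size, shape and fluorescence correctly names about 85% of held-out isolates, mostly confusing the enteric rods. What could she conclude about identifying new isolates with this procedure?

She could conclude that the procedure should correctly name roughly 85% of new, similar bloodstream isolates of these ten species, provided they are grown, stained and imaged in the same way. Calls among the enteric rods will be less reliable and will need confirmation. With 126 isolates, the overall figure is uncertain by roughly six percentage points either way, or more if only a subset was used for testing.

The estimate is credible because it comes from isolates the classifier had not seen, checked against an independent identification. The errors also make biological sense, since enteric rods are similar in size and shape.

Acridine Orange might alter the cells' dimensions or make brighter cells look wider, but that would undermine identification only if staining differed systematically between species or between training and later use. Here, every isolate gets the same dye concentration, imaging window and outlining settings. Any distortion is already included in the 85%, and if species respond differently to the dye in a reproducible way, that helps to tell them apart.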